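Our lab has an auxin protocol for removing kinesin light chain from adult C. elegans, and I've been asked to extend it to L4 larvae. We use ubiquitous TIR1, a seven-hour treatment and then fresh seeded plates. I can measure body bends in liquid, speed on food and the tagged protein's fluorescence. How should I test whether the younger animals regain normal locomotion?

Most people would borrow the adult schedule, see what is defective at seven hours and follow that defect alone. However, the order in which behaviours fail can reverse between stages. Because protein may stay low long after transfer, the assay you dropped could be the one that worsens next.

Begin by finding the larval onset for both bending and speed. Use continuous exposures from about an hour up to a day, with staggered starts and stage-matched controls. Record stages throughout, since the longer treatments will span a moult.

Select the briefest pulse that produces your chosen defect, and follow fluorescence afterwards. Add the hours of low protein after transfer to those before it. Any behaviour whose delay fits within that total might fail, even while the other returns.

Score both at transfer and after 24 and 48 hours. Your larvae will have become adults, so use controls that matured alongside them.

Also compare untreated tagged worms with and without TIR1. A deficit there suggests leaky degradation and may identify a behaviour vulnerable to prolonged partial depletion.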